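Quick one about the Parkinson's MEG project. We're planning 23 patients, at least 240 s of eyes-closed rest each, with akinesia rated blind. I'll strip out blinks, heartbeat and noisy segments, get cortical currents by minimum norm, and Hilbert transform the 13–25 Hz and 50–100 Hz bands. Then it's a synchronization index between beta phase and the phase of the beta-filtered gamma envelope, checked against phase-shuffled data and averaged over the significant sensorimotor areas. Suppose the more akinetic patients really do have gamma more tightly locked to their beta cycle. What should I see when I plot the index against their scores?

You should see an upward trend, with higher synchronization indices in the more akinetic patients, assuming higher scores mean worse akinesia. The index measures how consistently the gamma envelope keeps the same phase relationship to beta. Tighter locking makes those phase differences cluster, moving the index away from zero and towards one.

I did wonder about power, because stronger oscillations give cleaner phase estimates and can raise the measured index. Your index uses only phases, though, so amplitude enters through signal-to-noise ratio and doesn't scale it directly. To erase or reverse the real relationship you're supposing, signal quality would have to fall substantially as akinesia worsens. Nothing here suggests that, and if the more akinetic patients have stronger beta, it would steepen the slope in the same direction. Power could therefore affect how much of the slope you attribute to coupling, but it doesn't change the prediction.

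Four minutes contains roughly 3,000 to 6,000 beta cycles, which should give a reasonably stable estimate per patient even after some artefact rejection. Expect small absolute values, since gamma is weak in resting MEG, and a fair amount of scatter from individual differences and the clinical ratings. With 23 patients, you need a correlation of about 0.41 to reach two-sided p < 0.05, so a strong relationship should be visible, while a modest one may slope upwards without reaching significance.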